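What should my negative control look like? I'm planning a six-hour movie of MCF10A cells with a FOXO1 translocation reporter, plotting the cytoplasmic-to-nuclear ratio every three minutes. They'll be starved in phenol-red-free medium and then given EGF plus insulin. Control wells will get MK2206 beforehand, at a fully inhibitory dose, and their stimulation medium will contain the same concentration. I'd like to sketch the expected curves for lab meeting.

Many people would ask whether adding the growth factors dilutes the drug, but you have it in both solutions. What shapes your sketch is that you are shutting one branch of a network, abruptly stimulating the whole network, and watching something downstream. Whatever other branches can do to that readout will remain visible for as long as they act.

MK2206 closes the Akt branch, but EGF and insulin probably activate other kinases that can send the reporter out of the nucleus. Their identity is unsettled. If you expect a flat line, you will mistake that export for drug failure, and you will also credit all of the early vehicle response to Akt.

The timing can't be deduced from the wiring, but for your cells and stimulus it is known: the reporter becomes Akt-specific after approximately one hour. Draw both curves rising at first. Then bring the MK2206 curve down by around an hour and keep it low, leaving vehicle elevated. Leave the bump's height unlabelled, because you need to measure that yourself.

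When you run it, add unstimulated wells and a second inhibitor, such as ipatasertib. Plot each drug's median change from baseline as a fraction of vehicle's, and score Akt only where both fractions remain close to zero. Per-cell medians from 90 minutes to the end of your movie should be suitable.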